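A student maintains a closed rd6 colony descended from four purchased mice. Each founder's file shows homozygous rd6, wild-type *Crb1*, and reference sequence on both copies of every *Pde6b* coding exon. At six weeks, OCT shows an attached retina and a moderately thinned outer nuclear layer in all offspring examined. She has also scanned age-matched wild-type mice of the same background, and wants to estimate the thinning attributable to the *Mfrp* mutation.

Question 1. When would such a comparison overstate the effect of MFRP loss?

It would do so if the colony also carried a second degeneration allele. *Pde6b* rd10 can occur in purchased rd6 stock and escapes an rd1 assay because it lies in exon 13 rather than exon 7. Homozygous offspring lose the outer nuclear layer by six weeks and pull the mean down.

Question 2. Does that concern apply to her mice?

It does not. Every coding exon of *Pde6b*, including exon 13, was read in every founder, and no animals have entered since. There was no rd10 allele to inherit. The uniformly moderate thinning agrees with this, and she needs no additional assay.

Question 3. How should she estimate the effect?

She should make the usual comparison. She measures thickness at matched distances from the optic nerve while masked to genotype, then averages the two eyes to obtain one value per mouse. She reports the difference between groups with a confidence interval, allowing for shared litters, and interprets it as the rd6 phenotype.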